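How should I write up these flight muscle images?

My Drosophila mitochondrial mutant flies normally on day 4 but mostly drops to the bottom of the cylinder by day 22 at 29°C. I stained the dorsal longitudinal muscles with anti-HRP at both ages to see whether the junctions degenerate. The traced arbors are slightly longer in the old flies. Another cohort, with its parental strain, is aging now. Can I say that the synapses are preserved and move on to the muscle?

Best answer: Not yet. Longer or unchanged arbors are common in poor fliers whose synapses are declining. Anti-HRP outlines a branch even after its synaptic proteins have gone. The extra growth could be compensatory sprouting, although that is untested.

Use your next cohort to measure the share of boutons that keep Synapsin and dPak, which reveals decline much more consistently. Co-stain for both alongside HRP at each age, leaving the primaries on for 48 hours at 4°C. Take thirty 1 µm slices from the anterior surface of fiber D, always at the same site and zoom.

Pick boutons from HRP alone, since picking by Synapsin excludes the very ones you are looking for. Fix thresholds using young parental flies, and compute 100 × positive boutons / total boutons separately for each protein. Also give density (1,000 × boutons / µm of neurite) with the raw counts.

Then test for a genotype-by-age interaction against the parental strain. A steeper marker loss in the mutant supports a maintenance defect however long its branches become, though it would not by itself establish why flight fails.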